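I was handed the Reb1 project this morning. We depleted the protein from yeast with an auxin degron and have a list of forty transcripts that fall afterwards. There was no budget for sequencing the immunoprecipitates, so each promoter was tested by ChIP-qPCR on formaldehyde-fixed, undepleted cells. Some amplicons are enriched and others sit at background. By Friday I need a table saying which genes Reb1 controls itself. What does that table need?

First I must scan all forty promoters for the motif, continuing past each transcription start. Any responsive gene with a proximal match stays a candidate direct target, however flat its qPCR. My readout still depends on crosslinking and antibody capture, which can miss occupied sites, for some factors around a third. I don't know Reb1's rate, so I'll check recovery of established targets. Another good ChIP dataset may rescue several candidates, but a second blank won't exclude binding. I'll write "possibly direct, binding unconfirmed" until UV damage footprinting or motif mutation tests them.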